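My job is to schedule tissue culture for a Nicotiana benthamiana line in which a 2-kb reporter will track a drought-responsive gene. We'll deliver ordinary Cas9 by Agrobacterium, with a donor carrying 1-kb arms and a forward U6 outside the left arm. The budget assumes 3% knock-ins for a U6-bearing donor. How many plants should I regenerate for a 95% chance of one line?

That rate is attached to a component's name, with nothing about its placement. A performance figure needn't survive a rearrangement, and any sample size calculated from it inherits the error.

Roughly 3% is plausible for U6 at the right end, reading backward. Ours is on the left and might behave like a promoterless donor, so I could order too few plants and get no line.

For reasons nobody has established, the right-end design can give a fourfold gain where the left gives none. The evidence is narrow, so I'll first schedule three independent two-day leaf assays of both placements against a promoterless donor, with matched Cas9, guides and intron-containing, in-frame reporter. I'll advance the best, or use right-end reverse if there's no time to screen. Only then will I provisionally book ln(0.05)/ln(0.97), or about 100 plants.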